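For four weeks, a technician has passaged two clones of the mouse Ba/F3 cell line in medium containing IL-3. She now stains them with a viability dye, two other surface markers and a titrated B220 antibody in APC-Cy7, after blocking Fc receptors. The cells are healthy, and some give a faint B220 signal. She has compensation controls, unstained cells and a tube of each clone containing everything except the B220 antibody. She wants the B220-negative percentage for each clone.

These cells are Ba/F3, an established IL-3-dependent line usually described as pro-B, so a month of passaging does not produce the mast cell outgrowth seen with primary marrow.

**Question 1. When would faint staining after weeks in IL-3 cast doubt on the usual gate?**

It would do so in primary progenitor cultures that have accumulated mast cells. Their nonspecific antibody binding creates a dim population above a fluorescence-minus-one (FMO) boundary. Heparin and matched isotype controls within the full panel are then needed.

**Question 2. Does that concern apply to these clones?**

It does not, because it depends on mast cells being present. Neither IL-3 nor APC-Cy7 is in itself a reason to change the gating. Her tubes lacking B220 antibody are FMOs, and they account for autofluorescence and spillover.

**Question 3. How should she get her answer?**

She should compensate, select live singlets and set the threshold just above each clone's FMO distribution. She then reports the percentage of fully stained cells below it and reads the faint signal above it as low B220 expression.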